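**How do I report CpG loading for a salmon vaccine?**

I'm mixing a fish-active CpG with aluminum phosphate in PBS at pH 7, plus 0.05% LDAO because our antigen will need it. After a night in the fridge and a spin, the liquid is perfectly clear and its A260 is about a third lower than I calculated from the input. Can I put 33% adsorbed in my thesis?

Suspect the detergent first. Aluminum phosphate is negative and should bind little CpG, while that much LDAO can apparently precipitate it even when neutral saline stays clear. An aluminum-free control containing LDAO would lose CpG as well.

Experience varies between labs, so test yours. Process aluminum-free CpG with and without LDAO exactly like your samples, then divide the first blank-corrected A260 by the second. If that ratio is below one beyond replicate error, reduce or remove the detergent. Only once recovery is complete should you repeat with aluminum and report 1 − sample/control.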